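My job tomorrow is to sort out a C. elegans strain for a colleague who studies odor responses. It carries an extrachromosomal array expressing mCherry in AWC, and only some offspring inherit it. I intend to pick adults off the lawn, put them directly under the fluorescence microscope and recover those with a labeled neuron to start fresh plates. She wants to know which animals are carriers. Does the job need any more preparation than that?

AWC and worms fresh off a lawn make me pause for a moment. That combination matters when recording calcium after a one-minute odor pulse: fed wild-type adults show no evident rise on removal, and adults kept off food beforehand do. Not every lab gets the same outcome, so for such recordings I would try both conditions on our rig and then fix a common time off food.

But tomorrow's readout is whether mCherry is present. It fluoresces whether or not the neuron responds to an odor, and I'm not delivering one. A spell on an empty plate would do nothing to help me tell carriers from their siblings.

So the ordinary routine will do. First I'll label seeded recovery plates and make fresh agarose pads, so that no animal sits on a slide while I hunt for supplies.

Next I'll mount a few adults at a time in a mild, reversible anesthetic, spacing them so I can keep track of which is which. I'll look at a known carrier and a nontransgenic animal first, to set the exposure and see what background looks like.

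For each candidate, I'll find the head in transmitted light, change to the red channel and focus through its whole depth. I'm looking for a cell body near the nerve ring with a dendrite running to the nose. Arrays can be lost from individual cells, so I'll inspect both sides before calling an animal negative, and I won't count glowing gut granules.

Finally, I'll ease off the coverslip, move each positive animal to its own plate and note its number. In a few days I'll look for labeled offspring to confirm transmission.

I'll pick from the lawn and image right away, as planned.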